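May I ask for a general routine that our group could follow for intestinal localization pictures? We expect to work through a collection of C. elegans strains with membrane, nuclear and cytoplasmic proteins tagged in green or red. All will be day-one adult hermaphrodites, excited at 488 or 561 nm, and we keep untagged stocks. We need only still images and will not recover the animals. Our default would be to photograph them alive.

Living adults bring gut autofluorescence that competes with your tags. In the animals and channels you describe, brief fixation in 95°C water clears most of what is visible. Reporters respond individually: some survive well, some dim, and some stay bright while losing their organization. Make the choice strain by strain.

1. Set aside about five live and five to-be-fixed worms from each reporter plate and an untagged plate.
2. Fix in a 1.7 ml tube without levamisole, which can deform nuclei during heating. There is no settled schedule, so begin with about 1 ml of preheated water for a few seconds to a minute, followed by prompt cooling.
3. Photograph all groups that day under matching acquisition and display settings.
4. Assess background in untagged worms, and each reporter away from gut granules.

Should background remain, first try changing the heating and repeat. Keep live imaging for disrupted reporters and for lumen shape, which heat rounds. Where a reporter dims but contrast improves, fix for location only. Where background falls and both pattern and brightness hold, adopt fixation.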